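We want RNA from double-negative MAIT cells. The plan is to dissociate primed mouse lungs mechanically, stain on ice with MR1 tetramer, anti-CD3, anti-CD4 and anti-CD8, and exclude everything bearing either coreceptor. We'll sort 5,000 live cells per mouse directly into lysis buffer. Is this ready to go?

Digestion enzymes can clip coreceptors and create false negatives, but your mechanical preparation avoids that.

Relying on antibodies to eliminate subsets does call for a moment's thought. If they are given briefly to kill cells, and the population then grows, the targeted subsets may still be there at the end. MAIT grafts in Rag2−/−γC−/− mice behave this way: early anti-CD4 and anti-CD8 clear conventional T cells, but leave the eventual MAIT subset split much the same.

The explanation is unknown, but any version needs cells that survive treatment, regrow or change their markers. Your antibodies serve only as labels. The sorter physically rejects stained cells, and the rest are lysed on arrival.

Your RNA will therefore come from cells that were double-negative when sorted. Go ahead with your ordinary gates.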